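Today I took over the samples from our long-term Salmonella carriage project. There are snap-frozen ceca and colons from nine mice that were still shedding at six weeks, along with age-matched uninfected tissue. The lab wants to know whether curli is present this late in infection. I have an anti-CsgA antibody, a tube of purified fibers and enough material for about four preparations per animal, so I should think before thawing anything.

My biggest risk is a false negative. Curli embedded in intestine can survive the lone formic acid step that works on cultures, and intact fibers never migrate to the monomer position.

So I'll grind the tissue frozen, boil 50 mg in SDS sample buffer, and keep the water-washed pellet. Then I'll put it through this sequence three times: disperse in 500 µL of fresh 90% formic acid in the hood, freeze for an hour at −80°C, and lyophilize for 24 hours on our acid-safe unit. I'll resuspend in 50 µL of sample buffer, spin, and run 20 µL at once with no boiling.

I mustn't trim off the wells before transfer. Bands near 16 and 32 kDa would indicate CsgA, provided the uninfected lanes lack them. Signal stranded at the top would mean more acid cycles are due, however good the purified standard looks.

Little evidence fixes the number at three, so I'll first split one cecum across zero, one and three cycles. Even then, a blank from a low shedder won't establish absence.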